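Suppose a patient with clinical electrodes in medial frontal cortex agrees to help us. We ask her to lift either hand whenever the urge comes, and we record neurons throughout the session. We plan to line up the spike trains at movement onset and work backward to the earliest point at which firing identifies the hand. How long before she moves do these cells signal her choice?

Before you answer, let me build a machine with no plans. A marker steps randomly along a line, favoring neither direction. Occasionally an independent gate opens. If the marker is at the left end, the machine lifts its left hand, and at the right end it lifts its right. Anywhere else, nothing happens. Make openings so rare that the marker forgets its position between them, and the next hand is unpredictable.

Now line up the machine's movements. Every left trial finishes at the left end, so a few steps earlier it was nearby. Right trials mirror this. Your decoder beats chance early and improves toward the movement. Lengthen the line and the rise starts earlier still. By selecting on the movement, you have hidden all those visits to an end that led nowhere.

Are our patient's neurons like this? We cannot yet say to what extent. They might really accumulate toward a choice. So here is what you do.

First, return to the uncut recording and put down a tick, say, every quarter second. Second, count each neuron's spikes in the half second before each tick. Third, attach the identity of the next hand she lifts. Fourth, fit your decoder on some blocks and evaluate it on others, with no movement shared between them. Fifth, compare it with a guess made without any spikes, and with your original curve.

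Above all, do not sort those ticks by how close they fall to the movement. You will be tempted to score just the last two seconds, and if you do, you have lined up the trials again.

Could you simply shuffle the hand labels on the original curve? No, because our machine passes that test too. Shuffling destroys the very separation that lining up produced.

If the tick-based decoder beats the guess, say the neurons predict her hand. If only the backward curve works, say they classify completed movements, and attach no decision time to it.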